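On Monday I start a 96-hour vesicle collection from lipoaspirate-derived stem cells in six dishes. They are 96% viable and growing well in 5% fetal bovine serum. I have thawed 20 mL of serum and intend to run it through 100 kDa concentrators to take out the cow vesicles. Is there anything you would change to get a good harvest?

Switch to polyethylene glycol precipitation. Those concentrators withhold most serum protein, including growth factors, so cells can stall while staying viable, even with 10% filtrate. Precipitation removes particles comparably and keeps roughly fourfold more protein.

Add 5 mL of sterile 50% w/v PEG 6000 to your 20 mL, refrigerate overnight at 4°C, and centrifuge at 1,500 × g for 30 minutes. Use the supernatant, sterile-filtered, at 5%. This recipe is not widely validated, so compare cell numbers at 96 hours with those in the equivalent 4% untreated serum.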